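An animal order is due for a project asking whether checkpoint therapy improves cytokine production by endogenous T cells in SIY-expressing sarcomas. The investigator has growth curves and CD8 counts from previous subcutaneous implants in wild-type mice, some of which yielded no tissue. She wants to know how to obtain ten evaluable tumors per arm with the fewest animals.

Ten tumors require about 10/p mice, where p is the fraction establishing. Early CD8 attack lowers p, even with larger inocula. Antigen persists while antibody fades, so a single intraperitoneal 200 µg dose of depleting anti-CD8 at implantation can bring p to one, yet leave abundant, recovered CD8 infiltrates with exhaustion markers around week three. Evidence is narrow, so estimate p in an isotype-controlled pilot.

Restored numbers need not mean restored responses, since transiently blocking implantation immunity can prevent cures from radiation plus anti-CTLA4. A start three weeks after depletion is untested. Therefore, budget for undepleted treated controls and CD103 residency staining.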